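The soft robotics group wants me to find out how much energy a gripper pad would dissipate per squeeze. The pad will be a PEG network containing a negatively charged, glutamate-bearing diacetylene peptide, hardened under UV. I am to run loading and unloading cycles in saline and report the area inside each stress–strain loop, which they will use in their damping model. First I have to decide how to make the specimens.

The natural first move is to add acid until the peptide gels, expecting a stronger pad. Acid does often gel anionic amphiphiles. However, in at least one with glutamates and a diacetylene tail, UV polymerization is clearly poorer at pH 5 than at pH 7, and the irradiated PEG composite has about half the stiffness. At pH 9 it has about a tenth. If ours is similar, my loops would describe an undercured pad.

So I'll dissolve the peptide in salt-free water and bring it, the PEG and the linker to pH 7 separately. Skipping peptide gelation is workable, although nobody has shown it to be better than gelling with salt.

First comes a check of our sequence. I'll prepare 5 mM samples at pH 5, 7 and 9, with another at pH 7 in our saline. I'll take spectra before and after 15 minutes of identical UV and compare the increase in area from 400 to 700 nm. If one is turbid, I'll dilute all of them by the same factor and rerun. If salt-free pH 7 wins, I'll try introducing saline after curing. Any other condition with a clear increase at least as big stays on my list.

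For the pads, I'll start from a recipe that suits the known peptide: 50 mM amphiphile in 10% (w/v) 20 kDa 8-arm PEG-DBCO, with a lysine-bearing diazide peptide at 40 mM total azide. I'll mix, mold, let it cross-link and irradiate at 365 nm for 45 minutes.

I can't pick the linker by color. With that peptide, a cationic linker slows polymerization slightly yet gives cured gels five to ten times stiffer than neutral or anionic ones. I'll therefore measure modulus before and after UV, and after soaking, since a day in PBS removes about three quarters of that composite's stiffness.

I'll begin with neutral pH and the cationic linker, and cycle the formulation that measures stiffest after soaking.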